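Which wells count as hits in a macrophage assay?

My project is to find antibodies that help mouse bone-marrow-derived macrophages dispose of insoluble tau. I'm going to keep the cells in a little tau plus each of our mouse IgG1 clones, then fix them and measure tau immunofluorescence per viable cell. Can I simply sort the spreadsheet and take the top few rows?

Best answer: You might get the list upside down. In neonatal mouse primary microglia fed this way, active IgG1 clones reduce tau staining, and denying them Fcγ receptors can push it to around double the no-antibody level. Macrophages may differ, so test your complexes with and without about 3 µg/ml anti-CD16/CD32, given 1.5 hours early and again alongside them. Should blocking dim the cells, sorting by brightness is reasonable. Should it brighten them, calculate net lowering as 1 − (clone/isotype control) for each preparation and take the highest scorers.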